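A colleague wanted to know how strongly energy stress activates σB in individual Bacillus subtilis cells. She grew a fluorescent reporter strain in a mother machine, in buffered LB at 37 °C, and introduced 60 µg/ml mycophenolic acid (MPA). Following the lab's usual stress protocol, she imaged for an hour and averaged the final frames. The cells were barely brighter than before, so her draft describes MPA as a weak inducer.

The recording ended too soon to support that conclusion. An hour suits 40 µM CCCP, which blocks ATP production directly and gives a transient signal that is half-maximal in about 20 minutes. Her MPA dose needs about 190 minutes to get halfway and then stays high, probably because it works indirectly through guanine nucleotide depletion.

She should repeat the experiment as follows.

1. Time the tubing delay with dye, and count from the drug's arrival at the cells.
2. Image an MPA-only pilot every 10 minutes for at least 10 hours.
3. Find when (mean signal − baseline)/(maximum − baseline) stays above about 0.9. If no pilot is possible, allow 6–8 hours, which is an extrapolation from the half-maximal time.
4. Confirm that the mean is flat there, average four to six frames per lineage, and subtract each lineage's baseline.

DMSO and ΔrsbP controls will test specificity. Since these timings come from one setup with ytvA-deleted cells, her own curve should decide the final schedule.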